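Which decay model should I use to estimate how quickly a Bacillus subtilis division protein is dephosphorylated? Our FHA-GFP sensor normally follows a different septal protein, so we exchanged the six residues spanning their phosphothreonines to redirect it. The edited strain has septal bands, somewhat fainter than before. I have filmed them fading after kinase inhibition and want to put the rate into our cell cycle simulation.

Fainter bands in the same place are just what the original protein could produce if it still recruited your sensor. Motif exchange may neither free an FHA domain nor redirect it, so your rate could describe the wrong protein.

Before fitting, confirm that both chimeras are phosphorylated, then change each threonine to alanine separately in the edited strain, checking morphology. The bands should require the intended site and survive loss of the old one.

If they still follow the old site, model the sensor with both entire phosphoproteins and locate contacts outside the motif that only the original makes. Mutate the substrate face, the sensor face and both, controlling for phosphorylation, sensor amount and aggregates. Test domains with other peptide preferences as well, since agreement among them suggests that the original dominates the accessible phosphothreonine. Both explanations remain tentative.

Another domain, or a graft including the extra surface, might work, but neither is validated. Keep the rate out of your simulation until the signal demonstrably depends on the kinase and your intended threonine.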